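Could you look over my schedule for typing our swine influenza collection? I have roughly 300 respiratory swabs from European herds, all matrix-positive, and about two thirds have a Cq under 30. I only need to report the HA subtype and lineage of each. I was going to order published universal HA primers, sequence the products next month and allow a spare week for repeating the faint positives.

Your schedule assumes that only faint positives will fail. With universal primers developed chiefly for avian influenza, you could lose well over half the collection, strong samples included. Repeats are unlikely to help, because the probable cause is mismatch.

1. Since you need only labels, begin with lineage-specific multiplex RT-qPCR. It copes better with weak samples and can reveal mixtures.
2. Prepare a sequencing fallback, as drifted viruses can escape that assay too. Align current regional avian-like H1, human-like H1, pandemic H1 and H3 separately. Give each its own pair, about 180–230 bases across the cleavage site, with sparse degeneracy and a close 3′ match.
3. Run the pairs together in one-step RT-PCR at 0.2 µM per primer. Sequence the gel-purified products and identify them against references. Expect good recovery under Cq 30 and little beyond.
4. Use sequences from strong RT-qPCR dropouts to update that assay's primers and probes.

Support for these expectations is modest. Spend your spare week at the start, confirming that both methods agree on samples from every lineage.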